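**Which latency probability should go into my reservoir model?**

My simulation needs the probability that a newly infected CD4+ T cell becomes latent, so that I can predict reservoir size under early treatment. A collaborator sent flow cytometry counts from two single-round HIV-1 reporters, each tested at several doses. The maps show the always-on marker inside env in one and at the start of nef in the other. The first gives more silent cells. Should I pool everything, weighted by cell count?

**Accepted answer:** These counts arise when a constitutive promoter labels transduced cells and the viral LTR switches on a second color. That second signal needs Tat, and also Rev if it is Gag-linked. Anything that depletes those proteins gets scored as latency.

Your env cassette lies between the tat/rev coding exons and can do exactly that. Pooling could carry a severalfold overestimate into your model. Base the parameter on the downstream reporter, despite its lack of Nef.

For each sample, calculate latent fraction = 1 − (double-positive cells / all constitutive-marker-positive cells). This falls as inoculum rises, so plot it against total infection and compare the vectors with Deming fits over their common range. The downstream reporter's low-dose samples best approximate one provirus per cell. For activated primary cells, use measurements taken after day five, since early silence often resolves.

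The placement effect has not appeared consistently across labs. Ask your collaborator to compare both vectors' tat/rev RNA with their parents', and vary the parameter in a sensitivity analysis, because downstream insertion is not neutral either.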